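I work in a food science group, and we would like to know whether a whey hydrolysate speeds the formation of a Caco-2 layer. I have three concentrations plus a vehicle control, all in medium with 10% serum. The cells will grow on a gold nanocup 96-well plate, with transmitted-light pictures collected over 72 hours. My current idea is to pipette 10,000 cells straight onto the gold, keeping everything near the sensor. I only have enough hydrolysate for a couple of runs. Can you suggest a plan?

Put a thin polyethyleneimine (PEI) layer down first. It draws more of each cell into sensing range, so expect a larger response than with naked gold, poly-L-lysine or collagen IV.

Cover sample and blank wells with sterile PEI (50 µL, 100 µg/mL, two hours, 37°C). Free PEI kills cells, so wash twice with sterile water. Measure baselines in each test medium, and double your seeding to 20,000 for a steady signal.

The advantage is inconsistent across labs, so verify it before spending hydrolysate. Retain a few uncoated treatment wells, since PEI might bind charged peptides or hide their effects.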